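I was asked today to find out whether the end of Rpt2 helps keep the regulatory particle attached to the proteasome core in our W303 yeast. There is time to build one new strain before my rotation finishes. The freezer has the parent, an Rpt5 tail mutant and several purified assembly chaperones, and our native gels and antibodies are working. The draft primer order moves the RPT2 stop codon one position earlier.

The primers matter most, and I need to change them to remove all three residues of the HbYX motif. Dropping one looks adequate because it displaces the terminal carboxylate, and for Rpt3 or Rpt5 that does let Nas6 dissociate the proteasome. Rpt2 needs the whole motif removed before it responds, so the draft allele could leave me with an uninterpretable negative. Perhaps the remaining tyrosine still contacts its pocket, but that is untested. I needn't worry about material, since the full deletion is viable and keeps enough 26S.

A loosened proteasome can stay assembled, so I will have to stress it with Nas6, which spares wild type.

First, I'll make extracts of the new strain, the parent and the Rpt5 mutant in 1 mM ATP and 5 mM magnesium chloride. ATPγS would hide nearly all of the effect.

Next, I'll give each extract 0, 0.1 and 1 µM Nas6. I expect less from Rpt2 than from my Rpt5 positive control, and I can go up to 10 µM, which wild type tolerates.

Then I'll blot native gels for regulatory and core particles. I need to see doubly capped complexes fall and free regulatory particle rise against the same strain's untreated lane. A peptidase overlay won't settle it, because tail mutations can also impair gate opening.

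For checks, ATPγS preincubation should block dissociation, and Rpn14 in place of Nas6 should do nothing. Hsm3 is unsuitable because it disrupts wild type too. I'll also overexpress Nas6 and score growth at high temperature. If 26S runs short, deleting NAS6 is worth considering, since that restores it in Rpt3 docking mutants.

I'll word the conclusion cautiously. The Rpt2 distinction rests on qualitative gels and growth, without affinity measurements. Sensitivity would indicate a weaker interface without telling me how Nas6 acts, and resistance wouldn't prove normal docking.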